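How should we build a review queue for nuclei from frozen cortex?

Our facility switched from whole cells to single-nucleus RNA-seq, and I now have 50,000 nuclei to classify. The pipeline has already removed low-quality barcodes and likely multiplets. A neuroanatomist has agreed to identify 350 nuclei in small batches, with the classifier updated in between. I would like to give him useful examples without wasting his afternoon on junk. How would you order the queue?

The detail that matters is that your multiplets have already been removed. You can go straight to the nuclei the classifier finds hardest. Trying to spare him junk by drawing from around the 75th percentile of uncertainty is likely to leave you worse off than a shuffled queue, with nuclei just as with whole cells.

Have him start on about 20 nuclei with strong marker expression, spread over the expected types. Train a random forest on about 20 principal components and sort the unlabeled nuclei by the entropy of their class probabilities, H = −Σ p log₂ p. Send him the top ten, update the model, and sort again. Give him a reject button for leftover artifacts.

Sorting by lowest maximum probability works too, but retreating to that score's 25th percentile is the same mistake.

How much you gain varies, and the ranking is uncertain if your filter missed many multiplets. With an annotated cortex reference, you can check against a random queue of equal length, using held-out balanced accuracy over about ten splits.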